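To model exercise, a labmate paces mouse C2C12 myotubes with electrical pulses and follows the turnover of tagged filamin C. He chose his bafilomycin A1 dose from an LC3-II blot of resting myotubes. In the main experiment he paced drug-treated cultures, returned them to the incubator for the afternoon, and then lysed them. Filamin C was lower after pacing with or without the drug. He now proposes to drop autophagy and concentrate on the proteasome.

He should verify the bafilomycin block in paced myotubes, collected as pacing ends, before changing direction. Electrical stimulation can remove most of the LC3-II that would accumulate under the drug, so a blot of resting cells can be falsely reassuring. Reprobing his existing lysates would not settle the matter, because markers could have built up again during the afternoon.

1. Set up myotubes expressing the construct in four groups: vehicle with sham, drug with sham, vehicle with pacing, and drug with pacing. Include empty-vector cultures if possible, since overexpression can alter the response.
2. Leave the drug on throughout. For a six-hour treatment, pace during hours five and six.
3. Lyse all groups immediately when pacing stops, and repeat in independent cultures.
4. Blot filamin C and LC3-II, normalized to a loading control. Treat p62 as supporting evidence, because its change may be small.
5. Confirm that the drug raises LC3-II under sham. Then calculate R = (paced drug − paced vehicle)/(sham drug − sham vehicle) from the LC3-II values.

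If R is close to one and filamin C still falls as much, he has a reasonable argument against autophagy. If R is well below one relative to replicate variation, the block is unverified and the question remains open.

A low R could reflect resumed degradation, fewer new autophagosomes, inactivated drug, or injured cells. He should check viability, measure lysosomal acidity with a pH-sensitive probe, and pace cell-free medium containing the drug before testing it on fresh myotubes. He could then adjust the dose, use lysosomal protease inhibitors, or deplete ATG7. Each needs validation during pacing, as would a proteasome inhibitor.

These follow-ups are reasoned but untested, and the interference itself rests on limited work in neural cells. His myotubes may be unaffected, which the four groups will reveal.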